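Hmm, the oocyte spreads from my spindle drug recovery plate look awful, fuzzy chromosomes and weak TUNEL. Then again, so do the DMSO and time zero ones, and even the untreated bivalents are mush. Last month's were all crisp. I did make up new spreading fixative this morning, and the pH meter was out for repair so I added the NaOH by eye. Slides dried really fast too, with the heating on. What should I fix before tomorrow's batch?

Remake the fixative, since wrong pH is the likeliest culprit and fast drying probably made it worse. With every control affected, there's no reason to blame the drug.

1. Make fresh 1% paraformaldehyde with 0.15% Triton X-100 and 3 mM DTT, or last month's recipe, at pH 9.2. Borrow a meter or use narrow-range strips, and add the DTT just before use.
2. Dry the slides slowly in a humid box away from the heating, closed for an hour or two and then ajar.
3. Spread a few untreated oocytes and check them with DAPI before committing the plate. If they're still mush, try fresh paraformaldehyde stock.

Don't score today's slides. Leave the TUNEL protocol alone unless a DNase control is weak on crisp spreads.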